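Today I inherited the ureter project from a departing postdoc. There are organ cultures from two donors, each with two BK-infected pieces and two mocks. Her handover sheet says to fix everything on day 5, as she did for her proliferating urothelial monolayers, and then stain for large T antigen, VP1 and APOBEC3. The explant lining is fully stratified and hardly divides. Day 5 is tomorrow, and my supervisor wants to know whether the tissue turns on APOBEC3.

The schedule came from dividing cells, but this lining is quiescent. In such tissue, APOBEC3 becomes visible only as infection turns lytic and infected cells are squeezed out apically. Tomorrow's slides would probably suggest no induction. Waiting just for strong viral staining would also mislead me, since that can be present on day 14 with hardly any APOBEC3.

I will make day 21 the main harvest for one infected and mock pair per donor, and take the other pair on day 14 for comparison. I need not worry about shedding, because many infected cells persist and the shedding sites are what I need.

I will search several depths for inclusions, nuclear dissolution and departing VP1-positive cells. On co-labelled sections, I will tally antigen-positive cells, adjacent negative cells and faraway cells against mock, expecting the adjacent group to dominate.

The date is not a proven optimum. If there is virus without extrusion or APOBEC3, I will run the next donor longer, mock health permitting. A believable negative needs late lesions and a successful staining control.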